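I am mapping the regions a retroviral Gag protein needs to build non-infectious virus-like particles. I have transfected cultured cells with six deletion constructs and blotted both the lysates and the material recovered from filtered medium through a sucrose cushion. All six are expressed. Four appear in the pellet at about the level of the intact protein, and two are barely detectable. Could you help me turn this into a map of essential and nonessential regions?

The four apparently healthy mutants need electron microscopy before you label anything nonessential. A Gag that fails to assemble can pellet abundantly, possibly as aggregates on shed membrane, so blots alone could give you the opposite of the right answer.

1. Repeat the panel with intact Gag and empty vector, using one detection method for pellets and lysates.
2. Divide each mutant's pellet-to-lysate ratio by that of intact Gag and multiply by 100. Label this release of pelletable Gag.
3. Fix cells at about 48 hours for thin sections. Inspect the plasma membrane, cytoplasm and extracellular space across independent transfections.
4. Score a mutant as forming particles when its band is accompanied by round buds and free shells, normally around 100 nm wide. Dense membrane patches alone suggest faulty assembly.
5. For the two faint mutants, tethered particles suggest failed scission, internal particles suggest mistargeting, and no structures suggest an early block.
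6. Wherever blot and sections conflict, image the pellet.

Nobody knows how often such bands mislead, so check every construct, and restrict the map to your expression conditions.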